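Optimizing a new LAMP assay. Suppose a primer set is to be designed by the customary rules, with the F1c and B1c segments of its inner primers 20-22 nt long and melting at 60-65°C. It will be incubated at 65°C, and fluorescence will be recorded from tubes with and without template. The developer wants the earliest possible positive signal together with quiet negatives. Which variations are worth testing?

Most people begin by ordering several more sets designed to the same rules. Those all share one narrow range of stem lengths, and the best assay often lies below it. Reducing F1c and B1c to 16-18 nt takes about a quarter off the time to threshold. Where stems already melt near 53°C, removing two to four bases from each brings background to a minimum, sometimes at the expense of speed.

Since the optimum depends on the set, prepare a series. Remove bases from the 5′ ends of both stems to leave 18, 16, 14 and 12 nt, changing nothing else. Favor stem Tm values above 45°C, descending to 35-40°C if background persists. Monitor every pair, including the original, for 90 minutes with replicate positives and four no-template controls.

These gains are known for a single gene, supplied as thousands of plasmid copies in a guanidine-containing mix, and not every set improves. For other conditions, also compare detection at low input in the intended sample matrix. Adopt the fastest pair that is sensitive enough and whose worst negative stays quiet.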